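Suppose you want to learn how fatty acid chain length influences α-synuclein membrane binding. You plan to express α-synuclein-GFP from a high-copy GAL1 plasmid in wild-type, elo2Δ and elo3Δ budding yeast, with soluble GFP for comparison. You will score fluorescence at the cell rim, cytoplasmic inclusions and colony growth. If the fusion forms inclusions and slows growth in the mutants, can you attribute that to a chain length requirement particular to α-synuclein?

First add GFP carrying the Ras2 or Ste18 membrane anchor at its C terminus. Overexpressed in elo3Δ cells, this protein forms inclusions in a large majority and impairs growth, while soluble GFP stays diffuse. Its behavior in elo2Δ is unsettled, so test it there as well.

Express the three proteins at comparable levels in every strain, and include empty vector. Count cells with inclusions after 6 hours in galactose. Spot tenfold dilutions on galactose agar and read them after 3 days at 30°C.

Why would a normally harmless protein behave this way? The effect depends on the anchor, which is why soluble GFP cannot reveal it. Losing ELO3 disturbs sphingolipid synthesis, and that probably hampers the trafficking of plasma membrane proteins in general.

Judge imaging and growth separately in each mutant. A response from α-synuclein is more convincingly its own if anchored GFP reaches the rim and is unaffected. Wherever the two respond alike, do not use that readout to claim a requirement particular to α-synuclein.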